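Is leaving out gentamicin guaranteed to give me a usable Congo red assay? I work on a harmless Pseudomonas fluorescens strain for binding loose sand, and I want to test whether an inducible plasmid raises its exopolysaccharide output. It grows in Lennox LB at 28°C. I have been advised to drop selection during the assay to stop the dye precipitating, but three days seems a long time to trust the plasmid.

Omitting gentamicin removes the precipitation it causes, whatever the underlying chemistry. It does not guarantee that your cells keep the plasmid, so measure that in the same run.

Gentamicin precipitates Congo red in liquid LB, and the solid pellets with the cells, where it passes for bound dye. This comes from practical observation with P. aeruginosa rather than a controlled side-by-side test. You share the broth and dye, so assume the same for your organism.

1. Maintain the construct and empty-vector strains at your usual gentamicin concentration.
2. Inoculate both into Lennox LB containing 40 µg/mL Congo red and inducer, with no gentamicin. Set up sterile dye medium and a dye-free wild-type culture, also without it.
3. Incubate without shaking for 3 days. The P. aeruginosa protocol uses 37°C, but keep your strain at 28°C.
4. Vortex and pipette until the cultures are uniform. Plate dilutions with and without gentamicin. The ratio of selective to plain counts is the fraction retaining the marker.
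5. Centrifuge at 14,000 g for 5 minutes and read the supernatants at 490 nm.
6. Calculate percent binding as 100 × [medium − (sample − background)] / medium, where medium is the sterile dye reading and background is the dye-free culture's reading.

Should precipitate still appear, incubate cell-free dye broth with and without your working gentamicin dose under assay conditions, spin it, and compare pellets and OD490 with fresh medium. Loss in both tubes points to the broth, while loss only with the drug implicates gentamicin.

Substantial marker loss would make an unchanged signal inconclusive, and the first thing to try then is a shorter incubation or an integrated construct. Start with the three-day run, with no gentamicin in any assay tube and both kinds of plates ready for harvest.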